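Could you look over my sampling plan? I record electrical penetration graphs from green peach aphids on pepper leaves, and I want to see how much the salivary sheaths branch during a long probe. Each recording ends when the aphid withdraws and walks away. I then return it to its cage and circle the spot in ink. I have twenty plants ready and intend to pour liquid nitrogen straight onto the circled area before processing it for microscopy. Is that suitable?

Yes, pour directly onto the circled area. A direct stream causes trouble when an aphid is still feeding and you need its stylets to mark a cell, because the liquid tends to sweep the insect off and pull them out. In that case you would hang the aphid beneath the leaf and pour on the opposite face. Your aphids have already withdrawn and left, and the sheaths you want lie within the tissue. Freeze as planned, keep the samples cold, and check that your ink survives the processing solvents.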